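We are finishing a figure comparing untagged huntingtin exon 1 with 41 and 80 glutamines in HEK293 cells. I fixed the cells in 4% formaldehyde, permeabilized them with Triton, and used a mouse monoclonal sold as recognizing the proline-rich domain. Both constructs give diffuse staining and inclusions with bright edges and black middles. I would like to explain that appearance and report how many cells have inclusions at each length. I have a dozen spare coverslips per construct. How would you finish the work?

Co-stain the same inclusions for a second epitope before you explain or count them. It is tempting to blame a core too dense for IgG, but another clone against the same domain can fill such centers. A single clone can also miss inclusions.

1. Find your antibody's exact epitope, since the domain name is insufficient. Antibodies against the mixed segment between the proline repeats, or against the C-terminus, tend to show diffuse protein and rims. Those against the pure repeats can show interiors, but stain diffuse protein poorly and miss some inclusions.
2. Pair a rim antibody with a pure-repeat antibody from a different host. Avoid a partner against the hydrophobic face of the N-terminal helix, as these label inclusions weakly.
3. Stain without retrieval, which could alter the differences you want to see. Treat untransfected cells identically.
4. Test several repeat clones on both constructs. One that works at 41 glutamines may fail at 80, so a single negative settles little.
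5. Plot both channels along a line through each inclusion's center. Take every inclusion detected in either channel, and score it as ringed, filled or unlabeled for each antibody.
6. If one antibody fills the other's ring, report different epitope availability between rim and interior, with general exclusion unlikely. If all give rings, state that penetration, masking and epitope loss remain unresolved. A fluorescent tag would show whether protein is present, but would not test antibody entry.
7. Count cells with an inclusion in either channel. Compare this with your original antibody's count, because the size of the undercount is unknown.

If you cannot obtain another antibody, say that your epitope was detected at the rim, a clone-dependent pattern that establishes neither an empty nor an impermeable core.

Do not treat bright repeat staining as a measure of amount or evidence of a particular fold, since closely spaced epitopes probably let both antibody arms bind. These patterns are largely qualitative, and their molecular cause and relation to toxicity are unknown.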